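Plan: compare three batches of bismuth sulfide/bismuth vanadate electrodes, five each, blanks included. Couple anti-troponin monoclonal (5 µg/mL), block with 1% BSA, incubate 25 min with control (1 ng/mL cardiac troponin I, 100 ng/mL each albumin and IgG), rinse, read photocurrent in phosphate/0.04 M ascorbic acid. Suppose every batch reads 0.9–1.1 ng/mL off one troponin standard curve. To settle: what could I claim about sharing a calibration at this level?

Agreement between batches is meaningful provided that troponin produces the signal, so the other ingredients need accounting for. Antibody and BSA both impede access to the semiconductor and lower its photocurrent, but standards and blanks carry the same layers. The control's albumin and IgG could adsorb and mimic troponin. However, the surface has already met 10 mg/mL BSA, a hundred thousand times either concentration, so little further adsorption is likely. For these proteins to conceal a batch difference, their effect would have to offset it closely in each batch, which is implausible.

Incubation and rinsing could remove loose protein or film, phosphate can interact with the vanadate surface, and illumination can corrode the sulfide. These exposures are brief and shared with the standards, and the blanks would reveal an appreciable batch-specific shift. Ascorbic acid lowers the buffer's pH and slowly oxidises, but it also protects the sulfide by consuming holes. Fresh electrolyte at a common pH leaves no evident route to false agreement.

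The remaining concern is how far one concentration reaches. Such sensors usually respond to log concentration, so 0.9–1.1 ng/mL corresponds to only about ±0.04 decade. Small current differences would have produced large concentration errors, making this a demanding test at that point. Curves with different slopes could nevertheless meet near 1 ng/mL, which matters only if the claim is extended to other levels.

The supported claim is that these three batches can share one calibration at 1 ng/mL, reading within about 10% of nominal under this protocol, in the presence of a hundredfold mass excess each of albumin and IgG. The batch means, the spread among each set of five and the blanks should accompany it. Extending that claim across the working range would need low and high controls, and extending it to serum would need controls in serum.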